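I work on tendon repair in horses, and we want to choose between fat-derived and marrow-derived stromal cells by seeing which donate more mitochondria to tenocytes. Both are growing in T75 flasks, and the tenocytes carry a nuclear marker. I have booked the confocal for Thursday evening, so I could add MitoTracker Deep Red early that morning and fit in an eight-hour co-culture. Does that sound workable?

Keep the booking, but label on Wednesday morning. Donors stained on Thursday will still be losing dye into the shared medium, where tenocyte mitochondria will pick it up. Your apparent winner might simply be the leakier cell type.

Give each flask 100 nM dye in 10 mL complete medium for 20 minutes at 37°C. Follow with a thorough PBS rinse and five medium washes. Now comes the part that matters most: leave both cultures attached in 12 mL dye-free medium for the same 24 hours. On Thursday, pour that off, rinse, trypsinize, neutralize and wash each pellet twice before plating 1:1 with tenocytes.

A day is a starting point borrowed from a few human cell types. For each horse cell source, place stained and unstained donors over tenocytes in separate 0.4 µm inserts for eight hours. The tenocytes should match in both percentage positive and median brightness, while the stained donors stay easy to see.

Resting cannot rule out dye crossing direct contacts, so confirm your ranking with a fluorescent protein targeted to mitochondria.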